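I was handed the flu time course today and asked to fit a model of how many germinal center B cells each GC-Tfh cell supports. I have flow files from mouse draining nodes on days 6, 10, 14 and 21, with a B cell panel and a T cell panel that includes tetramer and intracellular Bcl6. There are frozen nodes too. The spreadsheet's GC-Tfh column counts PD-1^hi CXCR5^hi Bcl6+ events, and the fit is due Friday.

My estimate can only be as good as that column. On day 6 there should be no GCs yet, although the gate can already be well populated. Those cells would have the moderate Bcl6 that priming induces, enough to pass a positivity cutoff but similar to their PD-1+ CXCR5+ neighbors. The far higher level requires B cells and comes later. If I count them, the model gets GC-Tfh cells that apparently support nothing, and it will distort the lag or the help per cell.

So I'll return to the files and apply one set of negative, intermediate and high gates to antigen-specific CD44^hi CD4+ cells. For each mouse I'll export Bcl6 mean fluorescence and calculate (high − naive) / (intermediate − naive), saving the raw values in case the denominator drifts. I expect about 1 on day 6 and much more by day 14.

A count enters the GC-Tfh column only if Bcl6 clearly tops the intermediate level and GCs exist. That means checking the B cell panel and staining sections for GL7+ IgD-negative patches. Reports from other groups are mixed, so I'll confirm the rise in our files before relabeling anything.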